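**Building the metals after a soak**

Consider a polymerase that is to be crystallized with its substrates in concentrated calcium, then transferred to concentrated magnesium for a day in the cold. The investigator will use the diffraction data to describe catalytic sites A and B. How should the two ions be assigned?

Most people would build two magnesiums, especially on seeing product. Yet calcium can remain the majority ion at A despite substantial product and full magnesium occupancy at B. The evidence comes only from occupancy refinement in one polymerase lambda crystal form, so check each new case. Refine A separately as magnesium, sodium and a calcium/magnesium mixture, comparing difference density, B-factors and loosely restrained metal-oxygen distances. Resolve doubtful cases with an anomalous map. Keep magnesium at about 2.1 Å without excess density, but include calcium when distances near 2.4 Å accompany excess density or an anomalous peak.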